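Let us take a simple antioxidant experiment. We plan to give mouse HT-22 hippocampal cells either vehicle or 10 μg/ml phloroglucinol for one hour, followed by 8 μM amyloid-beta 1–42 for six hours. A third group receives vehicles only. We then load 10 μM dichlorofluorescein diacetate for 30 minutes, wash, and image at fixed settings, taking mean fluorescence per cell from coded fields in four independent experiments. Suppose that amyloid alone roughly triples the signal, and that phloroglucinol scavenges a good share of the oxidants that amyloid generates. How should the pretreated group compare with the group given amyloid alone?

Your 10 μg/ml phloroglucinol is about 80 μM, roughly ten times the amyloid concentration. Could that dose injure cells and lower fluorescence by making them leak dye? It would have to damage a substantial fraction within about seven and a half hours, which is unlikely for this simple phenol at that concentration. You are also measuring fluorescence per cell, so modest cell loss would not itself lower the reading.

The other question is whether the probe could run out and hide a difference. At 10 μM, each millilitre supplies 10 nmol, while even a hundred thousand cells holding 100 μM dye would contain only roughly 0.02 nmol. Supply is ample, and a threefold rise fits comfortably within a camera's range if exposure is set using the amyloid group. The dye reports oxidation during loading and imaging, rather than the six-hour total, but all groups share that window.

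The pretreated cells should therefore be clearly dimmer than those given amyloid alone, probably remaining above vehicle. As a rough illustration, with vehicle at 1 and amyloid at 3, removing half of the extra oxidants would give about 2. That would reasonably indicate a lower amyloid-induced oxidant burden.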